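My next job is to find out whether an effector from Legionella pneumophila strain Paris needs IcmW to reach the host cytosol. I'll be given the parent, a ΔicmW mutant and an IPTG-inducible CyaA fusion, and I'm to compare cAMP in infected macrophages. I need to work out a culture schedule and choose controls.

Export readings reflect the secretion machinery as well as the adaptor. In Lp02, stationary ΔicmS cells lose the coupling protein DotL while wild type keeps it, so matching growth phases can still mislead. That isn't established for Paris or ΔicmW, but an earlier harvest costs me little.

I'll add IPTG in early exponential phase, collect both strains in late exponential phase and verify equal fusion levels. RalF will be my independent control. If its export drops in the mutant, I'll check DotL, viability and the strain. If only my effector's drops, I'll call it dependent.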